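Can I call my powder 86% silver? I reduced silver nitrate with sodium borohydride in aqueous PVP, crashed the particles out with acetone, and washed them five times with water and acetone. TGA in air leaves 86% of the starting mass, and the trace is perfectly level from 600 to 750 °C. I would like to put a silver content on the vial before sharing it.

**Best answer:** Digest a weighed portion in nitric acid and measure its silver by ICP-OES or atomic absorption. Label the vial with silver mass divided by portion mass. Your 86% is only an upper bound. Borohydride becomes sodium borate, which acetone can bring down with the particles in every wash. Heating dehydrates that salt but leaves it in the pan, so the trace still levels off. Borate can be roughly a fifth of the crystalline material, though evidence for that figure is thin. If your assay falls below the residue, test for boron and sodium.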